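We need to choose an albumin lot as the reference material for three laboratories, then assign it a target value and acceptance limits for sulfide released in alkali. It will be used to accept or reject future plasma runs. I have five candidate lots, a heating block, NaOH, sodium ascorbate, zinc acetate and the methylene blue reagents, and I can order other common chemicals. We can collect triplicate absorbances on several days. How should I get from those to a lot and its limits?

Most people would heat the lots in NaOH with ascorbate to encourage release, then calculate limits around the mean. That can build a large loss into the target. With albumin in 0.2 M NaOH at 80 °C, 0.45 M ascorbate sharply lowers recovered sulfide, and averaging will not restore it. Hot alkali releases sulfide without a reductant, so exclude ascorbate at all three sites. Whether it lowers release through pH or disrupts recovery remains unresolved, and your plan is the same in either case.

1. Dissolve each lot at 10 mg/mL and dispense 50 µL portions in triplicate. Include reagent blanks and fresh sulfide standards.
2. Add 100 µL of 0.4 M trisodium phosphate, giving about 0.2 M in the final mixture. For albumin, this yields about as much as NaOH with less scatter, which helps when setting limits.
3. Add 50 µL of 0.5 M SDS. This is a precaution against protein precipitation, with no demonstrated gain in the result.
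4. Add 15 µL of 10% zinc acetate now. A laboratory that waits until after heating will see only about a fifth of the signal.
5. Cap the tubes and hold them at 95 °C for 45 minutes.
6. Cool, centrifuge and wash the precipitates, then develop and read the methylene blue.
7. Subtract blanks, convert to sulfide and divide by protein mass. Repeat on separate days at each site.
8. Choose a well-stocked lot with consistent results. Use its mean as the target, with provisional warning limits at two standard deviations of the run results and rejection limits at three.

Label the value alkali-labile sulfur, because ordinary disulfides may contribute. The reductant-free procedure also works for plasma, although plasma components lower the signal modestly. Write zinc before heating and no ascorbate into the shared procedure, and assign limits only from runs that follow it.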